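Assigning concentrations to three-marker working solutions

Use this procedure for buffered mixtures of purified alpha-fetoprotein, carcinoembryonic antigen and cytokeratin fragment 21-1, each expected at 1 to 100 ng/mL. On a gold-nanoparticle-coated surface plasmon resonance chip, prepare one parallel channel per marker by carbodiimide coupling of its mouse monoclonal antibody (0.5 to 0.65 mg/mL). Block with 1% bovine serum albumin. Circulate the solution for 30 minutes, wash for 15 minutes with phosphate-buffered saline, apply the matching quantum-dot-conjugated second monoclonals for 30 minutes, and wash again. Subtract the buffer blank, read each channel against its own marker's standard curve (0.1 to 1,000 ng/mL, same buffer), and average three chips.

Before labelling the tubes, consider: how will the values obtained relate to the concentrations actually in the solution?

I start with what the sensor sees, which is refractive index near the gold, here amplified by quantum-dot conjugate retained after washing. It cannot identify proteins, so I need to ask what else could hold conjugate on a channel.

Could one channel capture the other two markers? If it did, their second antibodies could add signal when applied together. But alpha-fetoprotein, carcinoembryonic antigen and the cytokeratin fragment are unrelated proteins, with no reason to share the epitopes these monoclonals recognise. At the worst imbalance, 100 against 1 ng/mL, a 10% error would need roughly 0.1% cross-response, and at similar concentrations it would need about 10%. I would expect less than either, since weakly bound protein must survive a 15-minute wash, the conjugate step and another wash. Such traces would also occupy too few sites to hide the intended marker.

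Could the conjugates stick directly to the surface? A little probably will, but the albumin block limits this, and it happens equally in the blank and standards. These are purified proteins in the calibration buffer, so there are no serum antibodies to bridge the mouse monoclonals and no matrix to alter capture. If a marker were absent, I would expect its channel to read at the blank.

I therefore expect each value to match that marker's actual concentration within ordinary assay error, with 1 to 100 ng/mL comfortably inside the calibrated range. I would label the tubes with the three-chip averages.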